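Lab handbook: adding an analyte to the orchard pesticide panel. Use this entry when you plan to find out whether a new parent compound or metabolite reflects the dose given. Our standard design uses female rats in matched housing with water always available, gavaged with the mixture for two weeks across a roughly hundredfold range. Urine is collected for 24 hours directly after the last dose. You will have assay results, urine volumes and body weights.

1. Enter the analyte in ng/mL and treat that as its dose marker. This is the step that matters most. Multiplying by volume looks like an obvious correction, but in this design most polar metabolites gain only around 0.01 to 0.06 in R². Reports indicate that parent compounds and some metabolites fit less well afterwards, and that adjusting for creatinine changes little.

2. Check body weights. If they differ, express volume and amount per kilogram from here on, so that differences in size are not mistaken for differences in dilution.

3. Graph urine volume by dose. If it changes with dose, report concentration and amount together and skip to step 6. Conversion in that case alters the dose signal as well as the noise.

4. Take logs of concentration and volume, and subtract the dose-group mean from each. Fit a line with the concentration values as the response and the volume values as the predictor. Removing the means lets you ask whether, among rats given the same dose, those passing more urine have weaker samples.

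5. Act on the slope and its confidence interval. If the upper limit is below −0.5, try amount first, because conversion then tightens the log-scale scatter. Do not require a higher linear R², which is governed largely by the highest doses. If the limits fall either side of −0.5, the benefit is unclear, so retain concentration and run amount as a sensitivity analysis. If both are above it, retain concentration, because conversion would add scatter.

6. Record linear fit, rank correlation and which neighbouring groups overlap. Some analytes are weak markers, and later users need to see where they fail.

7. Archive the volumes, since mass balance and clearance calculations need amounts.

8. Register the analyte on the panel as a concentration, unless the checks above show that amount is clearly better.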